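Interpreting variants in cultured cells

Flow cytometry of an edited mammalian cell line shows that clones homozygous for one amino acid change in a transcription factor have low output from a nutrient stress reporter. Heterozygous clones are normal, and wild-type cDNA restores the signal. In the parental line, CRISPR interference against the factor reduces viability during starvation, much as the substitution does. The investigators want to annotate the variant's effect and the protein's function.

Such data can arise from an inactive protein or from a signal-controlled switch locked in its repressing state. Wild-type protein can mask either, and both impair viability by preventing induction.

To separate them, apply CRISPR interference to the variant clones as well as parental cells, with nontargeting controls and confirmed depletion. Rising fluorescence in the variant clones reveals active interference by the altered protein, even if viability stays poor. Assign normal function by comparing endogenous targets in knockout and parental cells, both fed and starved, because a knockout may look normal at rest.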